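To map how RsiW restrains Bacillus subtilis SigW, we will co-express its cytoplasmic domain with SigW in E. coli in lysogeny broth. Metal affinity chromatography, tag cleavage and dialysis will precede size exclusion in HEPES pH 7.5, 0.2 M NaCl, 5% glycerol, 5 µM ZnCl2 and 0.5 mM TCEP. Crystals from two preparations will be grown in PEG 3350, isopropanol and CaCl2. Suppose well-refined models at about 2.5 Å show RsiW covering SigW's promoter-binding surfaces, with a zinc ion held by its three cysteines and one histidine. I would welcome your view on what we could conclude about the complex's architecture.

My first question is whether the zinc is there only because the buffer supplies it. At 5 µM it could certainly fill an empty site, so the crystal cannot tell me when that ion arrived. But lysogeny broth contains micromolar zinc, the complex folds inside cells, and three cysteines with a histidine form a classic tight zinc site, matching the motif of this anti-sigma family. Adventitious zinc usually sits on a few surface histidines or carboxylates. For the supplement to mislead me about architecture, it would have to create both that site and an extensive false interface in an already assembled complex, which is very unlikely.

I then wonder what the other reagents do to the site. The affinity column could leak nickel or cobalt, while imidazole and dialysis could remove some metal. However, thiolate sites like this generally favour zinc, and the final buffer would replenish it. TCEP binds zinc weakly and keeps the cysteines reduced, as they would be in the cytoplasm. Calcium prefers oxygen ligands and will not compete. Anomalous data across the zinc edge would confirm the element, but the protein arrangement doesn't depend on that.

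PEG, isopropanol and lattice contacts could shift loops or favour one position of a flexible linker. They are unlikely to manufacture a broad interface between proteins that stayed together through affinity purification and size exclusion, and 2.5 Å is ample to trace it.

I would conclude that RsiW's cytoplasmic domain holds SigW in a conformation with its promoter-binding surfaces occluded, and contains a Cys3His zinc site. That gives a sound structural explanation for inhibition. I would not extend it to the missing membrane and extracellular portions, or claim that zinc is required for binding or acts as a redox switch, since those are separate questions.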